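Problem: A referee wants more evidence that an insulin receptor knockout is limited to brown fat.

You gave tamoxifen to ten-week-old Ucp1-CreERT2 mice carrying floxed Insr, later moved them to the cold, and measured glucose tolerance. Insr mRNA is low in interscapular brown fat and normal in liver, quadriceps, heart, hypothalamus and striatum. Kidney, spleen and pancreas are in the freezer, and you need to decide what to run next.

Likely gap: The panel contains only tissues someone thought to collect. This driver can recombine in a small fraction of choroid plexus cells despite normal transcript levels in other brain regions and peripheral organs. Your frozen samples cannot address that, even with more sensitive genomic PCR. Whole-brain RNA would dilute so small a loss beyond detection.

Remedy: Find the sites by fluorescence before selecting more PCR samples.

1. Breed your own Ucp1-CreERT2 stock to a sensitive reporter such as Rosa26-tdTomato.
2. Induce at ten weeks with the original doses and temperatures. Use Cre-negative littermates to judge autofluorescence and carriers without tamoxifen to judge leak.
3. Inspect organs throughout the body with a fluorescence stereomicroscope, then identify labeled cells in sections. Cut through the brain ventricles without pulling out the choroid plexus.
4. Treat each labeled site as a candidate, because the reporter may recombine more easily than Insr. Isolate that site from knockouts for recombined-allele PCR, or use an in situ probe for the deleted exon.
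5. Measure Insr mRNA in white fat after the cold period. Browning can leave it unchanged if Cre appeared after tamoxifen had cleared.
6. Consider whether receptor loss at any extra site could alter glucose tolerance. If it could, test an independent driver or delete locally.

If the cross is not feasible: List the tissues assayed and limit your claim to them. State that this line has been reported to label a small fraction of choroid plexus cells and that you did not examine them.

Limits: The driver is still highly selective for brown fat. The choroid plexus labeling rests on sparse, qualitative evidence and does not show that Insr is lost there or that physiology changes. Steps 4 and 6 test those questions.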